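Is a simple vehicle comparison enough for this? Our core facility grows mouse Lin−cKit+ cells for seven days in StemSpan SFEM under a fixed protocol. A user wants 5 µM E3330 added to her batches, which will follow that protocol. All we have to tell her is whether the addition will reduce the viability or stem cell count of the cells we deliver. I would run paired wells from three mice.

Yes, that is enough. SFEM misleads when people use it to decide whether mouse stem cells need APEX1 redox activity, because it hides the roughly twofold drop in yield that E3330 causes in polyvinyl alcohol medium. You are asking only whether one dose harms cells in your own SFEM protocol, so SFEM is exactly where to test it.

Run the paired wells with your normal feeding schedule, and measure viability and absolute stem cell numbers on day 7. If both stay within your acceptance limits, approve the addition for her batches.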